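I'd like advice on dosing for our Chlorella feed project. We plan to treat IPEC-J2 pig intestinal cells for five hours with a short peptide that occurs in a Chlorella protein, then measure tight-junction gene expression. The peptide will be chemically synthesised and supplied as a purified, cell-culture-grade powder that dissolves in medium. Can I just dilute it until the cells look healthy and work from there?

Yes. Dilution alone can mislead when the test material is homogenised dried algae: in IPEC-J2 exposures of up to eight hours, washing Chlorella powder before breaking it raises the tolerated dose roughly tenfold to a thousandfold. Your peptide is synthetic, so it brings no algal biomass or culture residue with it.

Dissolve it and run a dilution series for five hours beside medium-only wells. Find the highest concentration that causes no rounding or detachment, and run your expression experiment at half of that.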